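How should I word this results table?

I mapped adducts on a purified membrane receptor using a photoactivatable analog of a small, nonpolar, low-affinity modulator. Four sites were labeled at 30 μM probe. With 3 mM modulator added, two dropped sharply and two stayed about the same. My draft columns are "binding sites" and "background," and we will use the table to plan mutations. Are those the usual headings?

Best answer: Use "protected" and "unresolved." A real site can stay labeled at 100-fold excess, possibly because the analog binds much more tightly or shares the cavity with the modulator. How often this happens is unknown, and the evidence is limited to one protein.

Add a column for saturation. Run 3, 10, 30 and 100 μM probe and plot labeled/(labeled + unlabeled) peak area for each peptide. An early plateau favors a pocket, whereas a straight line suggests weak or nonspecific binding. Then replicate the competition at the lowest measurable probe concentration.

Sites that label at low concentration and are protected lead the list. Reproducible unprotected sites that label there come next, and earn mutations if structures, simulations or functional data support them. The rest go last. Demote sites in domains dispensable for modulation, mark uncovered regions untested, and confirm that any known site survives your ranking.

Choose mutations by docking both molecules in the modulator-stabilized state, since the pocket may be one or two helical turns from the adduct. Test baseline activity as well as modulation.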